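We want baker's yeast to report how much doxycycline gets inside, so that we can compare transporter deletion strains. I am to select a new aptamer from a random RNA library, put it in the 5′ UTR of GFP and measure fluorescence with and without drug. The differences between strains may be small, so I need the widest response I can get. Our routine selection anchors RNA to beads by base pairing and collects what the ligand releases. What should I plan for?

Capture-SELEX remains my starting point, since it yields switches far more often than column SELEX. However, there is a doxycycline library in which typical capture clones switch about threefold in yeast, while a roughly sevenfold switch stays rare under capture and turns up in a nearly inactive late column pool. That aptamer hybridises poorly to the capture oligonucleotide, which is the likely explanation. Missing something similar would cost me range.

First, I'll screen any late column pools we already have. Then comes the test that decides whether to make new ones. I'll label a known aptamer whose own fold pairs up our docking sequence, along with an RNA that captures well. I'll load equal amounts onto separate bead portions, wash them and compare the retained label. Normal loading means that extra RNA and screening go into capture. Much worse loading means our conditions disfavour such folds, though it can't tell me whether we have a good one to lose.

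In that event, I'll proceed as follows.

1. I'll run seven capture rounds alongside ten rounds on immobilised doxycycline, starting the column with 1.2×10^16 molecules, about 2,000 times the capture input.
2. In each column round, I'll pre-clear on blank resin, wash with 12 to 18 column volumes and elute with 500 µM doxycycline, dropping to 50 µM in round ten.
3. In three later rounds, I'll counter-select with 500 µM kanamycin A before eluting.
4. I'll presort yeast for fluorescence without drug, then screen about 100 clones each from column rounds 6, 8 and 10 and capture rounds 5 and 7. I must measure clones individually, because a pool average hides a rare switch.
5. I'll sequence the hits to remove repeats, then vary the winner's closing stem in length and stability, watching drug-free expression too.

Nobody has shown that this beats equal RNA and effort spent on capture, so I'll order column resin only if the folded control loads badly.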